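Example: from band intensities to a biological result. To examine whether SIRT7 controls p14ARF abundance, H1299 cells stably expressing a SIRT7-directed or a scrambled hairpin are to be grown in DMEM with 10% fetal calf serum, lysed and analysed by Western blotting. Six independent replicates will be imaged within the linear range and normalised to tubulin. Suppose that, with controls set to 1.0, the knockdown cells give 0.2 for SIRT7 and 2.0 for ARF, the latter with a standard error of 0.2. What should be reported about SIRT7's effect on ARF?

I start with the size of the change. SIRT7 is down by 80%, and ARF is at 2.0 with a standard error of 0.2, which for six replicates gives a 95% confidence interval of roughly 1.5–2.5. The bands are in the linear range, and tubulin would have to halve relative to total protein to manufacture that result. I see no reason to expect that, so I accept the increase.

Next I ask whether the hairpin could be acting through another transcript. A scrambled control accounts for the vector, selection and hairpin expression, but it has a different seed sequence, and replication would simply reproduce any off-target effect. Still, most seed-mediated changes are modest and downward. To explain this result, the hairpin would have to suppress an ARF regulator, or disturb growth signalling, enough to double the protein. That is possible, but the intended target is demonstrably depleted, and SIRT7 and ARF both function in the nucleolus, making a connection plausible. I consider SIRT7 loss the likelier cause, with nothing in these data pointing to another.

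I would report that SIRT7 knockdown to about 20% of control increased p14ARF protein approximately twofold in H1299 cells (2.0 ± 0.2, mean ± SEM, n = 6), supporting a role for SIRT7 in limiting ARF abundance. I would state that one hairpin was used, with a second hairpin or a resistant SIRT7 rescue needed to confirm specificity. The blot does not show whether the regulation is direct, or whether it acts on ARF synthesis or stability.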